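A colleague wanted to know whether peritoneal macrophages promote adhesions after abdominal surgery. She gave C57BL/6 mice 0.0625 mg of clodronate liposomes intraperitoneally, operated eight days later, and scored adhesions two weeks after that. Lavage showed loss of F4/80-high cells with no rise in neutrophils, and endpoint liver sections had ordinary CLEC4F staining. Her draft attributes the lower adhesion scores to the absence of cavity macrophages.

The draft currently supports an effect of macrophage depletion across several tissues. Liposomes drain through lymph into blood, and even this dose removes most Kupffer cells within a day. Monocytes replace them and acquire CLEC4F, so her sections could look ordinary after extensive turnover. Low neutrophil counts say nothing about where the liposomes went.

She should collect lavage, liver and omentum from treated and control mice at 24 hours, at surgery and at scoring. Kupffer cells should be gated as F4/80-high and CD11b-intermediate regardless of TIM4, then reported as a total and a TIM4-positive fraction. A normal total with a reduced fraction indicates replacement, although newcomers gradually gain TIM4. Omental macrophages also appear vulnerable, on thinner evidence, so she should compare their TIM4 within each CD102 subset.

To keep her conclusion, she needs an independent test. She could give depleted mice 100,000–200,000 purified congenic cavity macrophages on day eight and ask whether adhesions return. She should also locate the donor cells, since they can enter the omentum.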